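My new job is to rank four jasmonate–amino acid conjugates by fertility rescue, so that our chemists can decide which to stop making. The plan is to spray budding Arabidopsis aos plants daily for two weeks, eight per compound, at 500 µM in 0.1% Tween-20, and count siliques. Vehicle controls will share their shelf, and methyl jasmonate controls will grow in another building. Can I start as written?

Most people would worry about methyl jasmonate vapour rescuing the neighbours, but the separate building disposes of that. I'm more concerned that I would be dosing a covering and scoring what happens beneath it. Anything stopped on the way scores zero, however potent. Antibiotics can seem to fail like this on catheter segments under rodent skin, where tissue blocks the tube and probably shields the bacteria.

For me, the sheltered targets are anthers in closed buds. All four polar compounds could tie at zero, and the chemists could drop a good one. Indeed, JA-Ile itself, the recognised hormone, gives next to no rescue as a spray, probably for this reason. Jasmonic acid is little better, so methyl jasmonate's steady success vouches for neither.

I won't start yet. I'll pilot 500 µM JA-Ile on at least six plants and, assuming that it fails, attempt delivery into the buds. Whole-flower measurements can't certify that untested route, so I need repeatable JA-Ile rescue before treating the four identically. Failing that, I'll propose COI1 receptor binding assays with several JAZ partners.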